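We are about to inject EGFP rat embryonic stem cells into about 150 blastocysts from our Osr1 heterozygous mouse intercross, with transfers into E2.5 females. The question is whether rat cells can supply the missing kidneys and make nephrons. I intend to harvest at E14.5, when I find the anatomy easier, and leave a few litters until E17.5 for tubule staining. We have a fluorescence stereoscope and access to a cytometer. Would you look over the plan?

Move every litter to E13.5, eleven days after transfer. Rat cells populate mouse kidneys poorly, so rescue takes something like 30–40% donor cells in the tail. Embryos that chimeric are not thought to outlive E14.5, probably because of heart defects. Either of your dates could lose the successes.

1. Log viability, host genotype and kidney number for each embryo. Non-null chimeras occasionally lack kidneys, so never infer genotype from anatomy.
2. Dissociate each tail and measure its EGFP percentage on the cytometer. Lung is a poor guide to kidney contribution.
3. Graph kidney number against that percentage for each genotype. Your threshold lies between the lowest null with kidneys and the highest without. Check it, because the quoted range is tentative.
4. Give the rescued fraction of live null chimeras on each side of the threshold. A negative result is uninformative if none approach 30–40%.
5. Replace the E17.5 group with explants grown on filters in DMEM with 10% serum for five to seven days, then stain with WT1, PAX2 and LTL.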